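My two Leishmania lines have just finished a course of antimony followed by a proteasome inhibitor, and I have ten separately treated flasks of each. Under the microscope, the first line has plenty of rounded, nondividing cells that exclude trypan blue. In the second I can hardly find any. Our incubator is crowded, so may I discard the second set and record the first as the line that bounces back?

Wash and keep both sets, and count how many flasks of each actually regrow. Arrested cells can exclude trypan blue yet never divide, while a few unseen survivors can repopulate a flask, so your ranking could reverse. Check weekly for motile, multiplying cells, alongside antimony-only controls, and confirm positives by passage. At a fixed deadline, say day 21, compare the fractions regrown out of ten, each with a binomial interval. Keep the negative flasks a few weeks longer, and record them as not regrown by that day rather than dead.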